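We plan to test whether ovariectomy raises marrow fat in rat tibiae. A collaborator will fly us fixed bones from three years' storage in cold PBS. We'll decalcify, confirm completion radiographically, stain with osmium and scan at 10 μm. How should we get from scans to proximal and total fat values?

Most people would worry about leftover mineral passing for osmium, but your radiographs cover that. I'd think more about measuring the contents of an old, travelled container. Anything that escapes beforehand is counted as never having been there.

Your container is the cortex. Mouse tibiae stored for years and flown can split proximally and lose marrow, though neither storage nor flight is a proven cause. Proximal and total fat fall while distal fat holds, so good distal staining validates nothing higher up. In rats this is only a suspicion, but it could hide your ovariectomy effect.

Before drawing contours, scroll through every bone's cross-sections, blind to group, with the faint cortex visible. Label it ruptured if the wall is split and marrow is missing or escaping. Then apply one osmium threshold within the cavity, and compare ruptured with intact bones within each treatment, separately above and below the tibia-fibula junction. If rats behave like mice, the deficit should be proximal. Base your proximal and total results on intact bones.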